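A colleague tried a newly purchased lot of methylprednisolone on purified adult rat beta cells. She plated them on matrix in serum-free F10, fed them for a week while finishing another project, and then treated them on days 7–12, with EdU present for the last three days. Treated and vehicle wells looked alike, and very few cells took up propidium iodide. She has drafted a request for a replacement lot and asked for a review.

Retest the same lot with dosing from day 1 before contacting the supplier. Under these conditions, beta cells can stop responding to glucocorticoids by day 6, so even fully active material could have failed on day 7. Excluding propidium iodide shows only that the cells were alive. The notebook should say, "Labeling did not increase after a day 7 start, which is inconclusive because responsiveness may already have been lost." Adding replicates on that schedule would leave the same doubt.

Divide fresh preparations into two arms. Treat one on days 1–6 with EdU on days 3–6, and the other on days 7–12 with EdU on days 9–12. Use the same dose within 0.1–1 µM, renew every three days, and include age-matched vehicle wells. Evidence for the window is limited, which makes this direct check worthwhile. An early-only response confirms a timing effect, while two failures call for checking dose, glucose and EdU detection.

For future day 12 readouts, she should treat throughout days 1–12, because ongoing exposure continues recruiting cells for about two weeks.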